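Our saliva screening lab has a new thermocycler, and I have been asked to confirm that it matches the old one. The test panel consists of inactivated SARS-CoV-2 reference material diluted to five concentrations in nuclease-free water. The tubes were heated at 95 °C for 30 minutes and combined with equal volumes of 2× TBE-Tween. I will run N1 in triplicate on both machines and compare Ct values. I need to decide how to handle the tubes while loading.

The diluent is water, so these tubes contain no saliva solids. With unextracted saliva, stirring up sediment can delay Ct and hide positives, and I would wait at least five minutes and sample the supernatant, knowing that normal RNase P still cannot exclude a miss. Reports on that benefit are mixed, so it needs checking with spiked saliva, both mixed and settled. Here there is nothing to settle. I will vortex each tube, spin down the droplets and load both plates as usual.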